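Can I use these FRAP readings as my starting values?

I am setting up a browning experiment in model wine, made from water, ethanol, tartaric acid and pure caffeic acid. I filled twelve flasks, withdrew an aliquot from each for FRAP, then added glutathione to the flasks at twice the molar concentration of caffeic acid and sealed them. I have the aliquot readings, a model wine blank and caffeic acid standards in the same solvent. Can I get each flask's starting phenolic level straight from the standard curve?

Yes, you can. Subtract the blank from standards and samples, fit the curve, convert each reading and multiply by any dilution factor. As usual, the samples should lie within the linear range and share the standards' reaction time and temperature.

The ingredient list might give some readers pause, because FRAP overreads when a phenol and a small thiol are together in the assay tube. A thiol with hardly any response of its own can, at twofold excess, roughly double the signal, and some pairs approach five times the expected value. However, you withdrew your aliquots before the glutathione went in. They contained no thiol, so that interaction could not occur, and these values need no correction or repeat measurement.

Samples drawn from the flasks later will be a different matter, since they may hold both compounds. For those, use CUPRAC for an additive total, or mask the thiol with mercury(II) acetate for the phenolic contribution, bearing in mind its high toxicity and the need for hazardous-waste disposal. Your starting values can go straight into the analysis.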